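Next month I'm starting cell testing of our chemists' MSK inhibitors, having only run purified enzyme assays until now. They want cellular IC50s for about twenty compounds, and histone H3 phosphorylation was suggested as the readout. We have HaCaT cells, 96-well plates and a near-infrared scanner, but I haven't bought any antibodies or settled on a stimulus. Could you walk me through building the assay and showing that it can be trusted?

I'd build an in-cell western using anisomycin, which activates MSK through p38. Your main obstacle is mitotic H3 phosphorylation by Aurora B, so use confluent, starved cells.

Buy immunofluorescence-validated antibodies against phospho-H3 Ser10 and Ser28, matching 800 nm secondaries and a 700 nm cell stain for normalization. Add a peptide-validated H3K9me2S10ph antibody, because MSK can also phosphorylate Ser10 beside dimethylated Lys9, which many Ser10 antibodies miss. That form can carry the EGF response in fibroblasts, but evidence is mixed, so check it in HaCaT.

- Seed about 20,000 cells per well in black, clear-bottom plates, grow to confluence and starve for 24 hours.
- Pilot all three antibodies with 0.025 to 10 µg/mL anisomycin or 750 pM EGF for 15 to 60 minutes, and keep the best combination.
- Preincubate compounds for one hour, using ten threefold dilutions from 30 µM in duplicate at constant DMSO.
- Stimulate, fix in 4% formaldehyde for 15 minutes, permeabilize with 0.1% Triton, block and stain overnight.

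To show that it can be trusted:

- Aim for Z′ above 0.5 between stimulated and fully inhibited wells, and IC50s within threefold across three days.
- Run SB-747651A as a reference on every plate, and confirm dependence with MSK1/2 knockdown, singly and together, since the dual mark may report mainly MSK2.
- Check that hits spare phospho-p38, phospho-HSP27 and mitotic phospho-H3 (plus phospho-ERK if using EGF), and don't reduce cell staining.

If the window is small, try 100 nM PMA, or read phospho-CREB Ser133, which avoids the Aurora background. Expect weaker potency than in your enzyme assays because of cellular ATP and permeability.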